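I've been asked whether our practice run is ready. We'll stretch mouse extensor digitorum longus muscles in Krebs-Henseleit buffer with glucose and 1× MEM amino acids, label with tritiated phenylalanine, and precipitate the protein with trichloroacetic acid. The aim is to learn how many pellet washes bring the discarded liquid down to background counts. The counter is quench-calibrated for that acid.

Acid quenching is the obvious objection, but the calibration covers it.

What catches my eye is tissue being pushed to build more in a pared-down bath. Scarce ingredients can hold production down and make a stimulus look useless. With this muscle and buffer, stretch can switch on mTOR without detectably raising synthesis, which is why synthesis comparisons need high-glucose DMEM and can't lean on phosphorylation.

That could well happen in our run. To mislead us, though, it would have to touch our answer, and we're only asking how readily free label washes out of a pellet. That doesn't depend on whether stretch boosted translation. The plan is ready. I'll keep the buffer, count each wash against a blank, and note when background is reached.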